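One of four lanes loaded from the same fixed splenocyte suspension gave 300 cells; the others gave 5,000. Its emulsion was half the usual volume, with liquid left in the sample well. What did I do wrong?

Probably nothing. Low emulsion volume with sample left behind is typical of a clogged channel, and three good lanes clear your prep. The likeliest causes come first:

- A stray clump or fiber blocked it. Filter through a 40 µm tip strainer before the final count, and mix gently just before loading each lane.
- A bubble interrupted flow. Dispense slowly and check the wells before running.
- The chip was faulty. Send the vendor your lot numbers and any photos, since they often replace reagents after clogs.

Leave out the 300 cells unless their quality matches the other lanes, and rerun only if 15,000 isn't enough. Next time, photograph the emulsions in the tips and keep spare suspension on ice so you can redo a failed lane that day.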